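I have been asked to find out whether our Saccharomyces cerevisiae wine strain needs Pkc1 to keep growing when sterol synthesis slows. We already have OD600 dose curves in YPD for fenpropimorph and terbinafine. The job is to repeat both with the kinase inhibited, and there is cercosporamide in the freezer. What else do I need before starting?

I need staurosporine for the terbinafine plates. Both antifungals block ergosterol synthesis, but each pairing needs its own compatibility check. In Candida albicans, cercosporamide enhances fenpropimorph yet can miss Pkc1's role with terbinafine, reportedly even shielding hypersensitive mutants from it. That evidence is thin and comes from another species, so I will titrate each inhibitor here and see whether it improves growth at inhibitory antifungal doses, ideally in a hypersensitive strain too. Any protection makes a negative result uninformative. Since staurosporine hits many kinases, I will confirm sensitization genetically.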